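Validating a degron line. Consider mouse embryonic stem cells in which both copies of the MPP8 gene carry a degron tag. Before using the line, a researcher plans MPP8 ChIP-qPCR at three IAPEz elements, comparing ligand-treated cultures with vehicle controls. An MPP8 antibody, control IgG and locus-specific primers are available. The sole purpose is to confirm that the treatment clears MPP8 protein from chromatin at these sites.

MPP8 ChIP-qPCR is the right assay, and no second subunit is needed.

MPP8 signal at IAPEz elements causes trouble when it is used to represent the HUSH complex. In mouse embryonic stem cells lacking WDR82, its ChIP-seq signal, scaled to total reads, rises at HUSH-bound IAPEz copies while the defining subunit TASOR falls. Claims about HUSH occupancy at such sites therefore require TASOR measurements in both conditions.

Here, however, the question concerns MPP8 itself. A successful degron must remove it whichever complex carries it, and an MPP8 pulldown covers all of those forms. TASOR could not answer the question, since it might disappear from a site where MPP8 remained.

The usual procedure applies.

1. Treat matched cultures with ligand or vehicle for the time intended in later experiments, using independent biological replicates.
2. Crosslink and shear all samples in the same way. Set aside a known fraction of each as input.
3. Immunoprecipitate equal amounts of chromatin with the MPP8 antibody and with control IgG.
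4. Reverse the crosslinks, purify the DNA, and amplify the three IAPEz loci together with a region that MPP8 does not bind.
5. Adjust the input Ct by subtracting log2 of its dilution factor. For a 1% input, subtract 6.64 cycles. With efficient primers, percent input equals 100 × 2^(adjusted input Ct − IP Ct).
6. Confirm that vehicle samples show clear enrichment over IgG and the unbound region, because disappearance can only be judged where there was signal to begin with.
7. Compare ligand with vehicle at each locus. Signal that stays above background indicates remaining MPP8, and calls for adjusting the treatment and repeating the assay.

If ligand brings recovery down to background at all three elements, record that MPP8 has been cleared from those sites and proceed with the line.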